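Blue light pulsed for two weeks can redirect cell fate in brain organoids carrying a light-activated cAMP-making enzyme. The signal is supposed to count only inside cilia, but enzyme placed in the cytosol is effective as well, possibly because such sustained output floods both compartments.

An RNA-imaging reporter that cells should destroy whenever it is unbound loses its selectivity too. Under an overly strong promoter it accumulates regardless, probably by exceeding the cell's capacity to remove it. Each system discriminates poorly when driven hard.

The following case applies this to a bacterial circuit.

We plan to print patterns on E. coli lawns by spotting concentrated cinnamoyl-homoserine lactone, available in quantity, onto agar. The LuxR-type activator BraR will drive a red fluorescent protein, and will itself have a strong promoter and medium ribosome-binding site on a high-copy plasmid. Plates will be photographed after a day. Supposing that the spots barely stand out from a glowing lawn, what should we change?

The picture depends on a mass-produced regulator staying idle until called upon. Large surpluses tend to act where they should not, raising background and flattening contrast. The untreated lawn matches the cytosolic control and the unbound reporter, so ligand-free BraR is a suspect. Redesigning the reporter might waste effort on a sound part.

Here the component to reduce is the activator. Its relative BjaR can be so overabundant that cutting translation a hundredfold or more lowers leak while increasing induced output. The first penalty is needing more inducer.

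To see whether BraR behaves similarly, check that deleting it darkens the lawn. Then start with BBa_B0033, nominally 1% of a strong ribosome-binding site, and keep reporter translation high. Compare full dose responses with the original. If contrast improves, spot enough ligand to reach ten to twenty times the new half-maximal concentration in the agar.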